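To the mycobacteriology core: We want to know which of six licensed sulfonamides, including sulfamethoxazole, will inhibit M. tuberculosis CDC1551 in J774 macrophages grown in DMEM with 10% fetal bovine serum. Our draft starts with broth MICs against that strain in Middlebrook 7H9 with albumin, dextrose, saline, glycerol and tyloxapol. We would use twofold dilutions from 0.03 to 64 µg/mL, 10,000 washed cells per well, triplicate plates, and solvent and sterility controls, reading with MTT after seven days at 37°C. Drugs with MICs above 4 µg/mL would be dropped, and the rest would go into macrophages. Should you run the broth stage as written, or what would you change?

Sulfonamide MICs are sensitive to the medium, so I first look for antagonists. This 7H9 recipe has no added para-aminobenzoate, thymidine or methionine, and a small, washed inoculum limits carryover. Albumin will bind the six drugs unequally, but serum does that too. Seven days with MTT is plausible for 10,000 cells, and the solvent and sterility wells will show whether there is enough signal. I see little reason to alter the assay itself.

The harder issue is whether broth results can decide which drugs reach the macrophages. DMEM, serum and host cells supply metabolites that could weaken folate antagonism, so a broth hit might fail inside cells. That error is tolerable, because the second stage exposes it. A drug wrongly dropped, however, is never seen again.

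Could that happen at 4 µg/mL? Sulfonamides are generally modest inhibitors of M. tuberculosis, and systemic ones such as sulfamethoxazole circulate at tens of micrograms per millilitre. An MIC of 8 or 16 would be unsurprising and still compatible with useful activity. Bacteria also keep dividing until their folate pools run down, which can leave residual MTT signal and raise the apparent endpoint. With ordinary twofold variation on top, this cutoff could eliminate the entire panel.

Raising the threshold would only partly help, since uptake into macrophages and the bacterium's intracellular metabolism could reorder the drugs. With just six compounds, filtering saves a few plates while leaving the actual question unanswered for every drug excluded.

Run the broth assay as written, but remove the 4 µg/mL elimination rule and take all six drugs into J774 dose-response testing, using the MICs only for interpretation. I cannot say that any particular drug would be wrongly rejected, but I am confident that this risk outweighs the small saving.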